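A clump of bacteria resting on the floor of a flow chamber takes up stain just as anchored biofilm does. Unless a faster flush clears it, a mutant that barely sticks looks moderately capable. Any measurement that lumps bystanders with residents exaggerates an association.

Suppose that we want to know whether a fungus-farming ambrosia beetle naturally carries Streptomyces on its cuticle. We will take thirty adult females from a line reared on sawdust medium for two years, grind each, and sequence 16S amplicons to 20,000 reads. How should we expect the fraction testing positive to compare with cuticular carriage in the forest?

Here too, several populations can give one signal.

| Flow chamber | Beetle |
|---|---|
| Attached biofilm | Native cuticular bacteria |
| Settled clumps | Gut bacteria and laboratory arrivals |
| Indiscriminate stain | Sequencing of ground bodies |

Suspect an overestimate. Flushing has no simple equivalent, however, since a rinse neither empties the gut nor identifies newcomers.

The grounds for suspicion come from fungus-farming ants. Captives can bear cuticular Actinobacteria that wild members of their species lack, although one genus keeps its native strains for years. Several lineages also hold Pseudonocardia in the gut that is nearly identical to the cuticular kind.

To find out whether beetles behave similarly, preserve females from several wild galleries on collection, and sequence dissected cuticle and gut separately, alongside blanks. Accept natural cuticular carriage only if the wild cuticles are consistently positive.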